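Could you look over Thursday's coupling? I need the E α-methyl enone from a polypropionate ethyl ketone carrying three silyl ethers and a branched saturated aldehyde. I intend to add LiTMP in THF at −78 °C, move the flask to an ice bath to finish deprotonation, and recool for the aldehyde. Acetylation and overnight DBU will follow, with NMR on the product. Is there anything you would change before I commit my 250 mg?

Drop the ice bath. With such partners, enolizing above −30 °C gives roughly 3:1 E/Z even after DBU, and recooling isn't known to repair it. For excellent E selectivity, stir for 30 minutes at −78 °C, warm only to −50 °C for 20 minutes, then recool for the aldehyde. Watch the internal temperature.

Precedent is limited, so first take two small portions through elimination, changing only whether the enolate warms above −30 °C. Compare E/Z by crude NMR. If the warmed portion contains more Z, use the cold schedule for all your material.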